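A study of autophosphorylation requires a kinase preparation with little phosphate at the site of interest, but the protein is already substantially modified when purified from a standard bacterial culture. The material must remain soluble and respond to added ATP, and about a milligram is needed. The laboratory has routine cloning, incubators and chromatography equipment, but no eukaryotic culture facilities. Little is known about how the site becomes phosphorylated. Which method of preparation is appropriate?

Coexpress the kinase with lambda phosphatase in E. coli. This removes phosphate from serine, threonine and tyrosine as the protein is made, and usually scales easily to a milligram.

1. Put untagged phosphatase on a compatible plasmid in BL21(DE3). Induce 1 to 2 litres with about 0.2 mM IPTG at 18 °C overnight, after a small solubility trial.
2. Purify by affinity and size exclusion, adding ion exchange if needed to remove phosphatase or separate phosphoforms.
3. Check by intact mass and a site-specific antibody or peptide mapping.
4. Confirm that 1 mM ATP with 10 mM MgCl2 restores phosphorylation, including vanadate to suppress residual phosphatase.

If phosphate remains, treat the purified protein with lambda phosphatase and 1 to 2 mM MnCl2, then repurify. This is also the better route if coexpression makes it insoluble. For a tyrosine site, YopH or PTP1B is a good alternative.

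Some sites are modified only during folding, and then resist phosphatase or fail to rephosphorylate. In that case, try expression with a reversible, cell-permeable inhibitor and wash it out, or use bacterial cell-free synthesis to follow the event directly. For Ser97 of DYRK1A, expression at about 6 °C holds the reaction back, but responding to ATP also takes Y319E or Y319D, which appears to mimic an earlier activation-loop phosphorylation. This may not transfer to your kinase, so test aspartate and glutamate variants for solubility, yield and ATP response before scaling up.

Make a kinase-dead version alongside. It cannot serve as your preparation, but an unmodified site in that protein shows that the phosphate depends on the kinase's own activity.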